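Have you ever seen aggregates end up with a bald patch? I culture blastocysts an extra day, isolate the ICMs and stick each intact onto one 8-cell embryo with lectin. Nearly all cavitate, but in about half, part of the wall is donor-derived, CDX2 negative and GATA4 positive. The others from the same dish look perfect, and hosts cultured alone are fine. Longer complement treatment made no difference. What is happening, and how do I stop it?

That patch is almost certainly donor primitive endoderm, left outside because the ICM went on facing the wrong way. After the extra day, the ICM has an epiblast face and a GATA4-positive endoderm face, and cannot make trophectoderm. Blastomeres enclose endoderm that touches them, but outward-facing endoderm stays in the wall, possibly because trophectoderm cannot spread over another polarised epithelium. Random orientation would explain why half are affected. Longer complement treatment would not help, because the trophectoderm shielded the endoderm from the antibody.

So put the endoderm face against the host. Use donors with a live reporter such as Pdgfra-H2B-GFP, since shape alone may not distinguish the faces. Under fluorescence, in M2 with 300 µg/ml phytohaemagglutinin, turn the green layer towards the blastomeres before letting them touch, then nudge them together. Rinse, move to KSOM and recheck orientation in the well.

Without a reporter, the simplest fix is to skip the extra day and aggregate early E3.5 ICMs straight away, as they need no orienting. Sandwiching these between two hosts in a depression well also helps.

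If you need the older stage but cannot orient it, try a small clump of dissociated cells with two hosts, or inject into blastocysts, where the wall is already complete. If you only need epiblast, culture donors from the 8-cell stage for 72 hours in 500 nM PD0325901 plus 100 nM PD173074 to suppress endoderm. This also changes the state of the donor cells, so check development to term before relying on it.

Next time, run oriented or fresh ICMs alongside your usual pairs and stain for CDX2 and GATA4. I'd expect continuous trophectoderm around nearly all of them. Avoid transferring patchy embryos, as they can implant and then fail.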